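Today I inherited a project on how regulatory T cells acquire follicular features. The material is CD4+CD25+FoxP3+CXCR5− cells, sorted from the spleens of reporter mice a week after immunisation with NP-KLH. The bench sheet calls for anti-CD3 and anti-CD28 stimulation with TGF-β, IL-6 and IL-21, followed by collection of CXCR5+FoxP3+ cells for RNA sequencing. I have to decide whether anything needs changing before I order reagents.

The line worth a second look is IL-6 plus IL-21, since I need FoxP3 to survive. That pair is harmful when FoxP3 has been induced in culture, whether it is given during the induction or afterwards. With naive mouse cells I would omit both and run one 3.5-day culture containing TGF-β, anti-IFN-γ and anti-IL-4, without adding or neutralising IL-2.

Where did my cells get their FoxP3, though? They come out of immunised animals already expressing it. Tregs of that origin keep FoxP3 and acquire CXCR5 when they receive IL-6 and IL-21 alongside TGF-β. The concern therefore doesn't apply, and the bench sheet can stand.

I'll order all three cytokines, check the purity of the starting sort and stimulate the cells as written. At harvest I'll set the CXCR5 gate with a fluorescence-minus-one control and collect the live double-positives for RNA. I'll also fix a small aliquot for intracellular FoxP3 staining, as I would with any reporter line, because the fluorescence can linger after the protein has gone.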